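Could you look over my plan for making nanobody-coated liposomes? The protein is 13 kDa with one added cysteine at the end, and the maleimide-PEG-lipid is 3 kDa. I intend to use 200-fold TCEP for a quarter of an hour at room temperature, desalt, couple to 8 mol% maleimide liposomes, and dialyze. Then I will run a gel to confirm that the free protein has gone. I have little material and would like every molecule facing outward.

That gel could declare success on protein pinned down at three points. Dialysis removes the free nanobody you meant to measure, and, more seriously, your reduction may open the buried disulfide, giving the crowded maleimides two additional targets.

Spend a little protein on a pilot. Give aliquots 200-fold TCEP for 5 minutes at room temperature, 15 minutes on ice, or your original time as the harsh reference. Desalt each immediately. At your intended loading, couple them to your present liposomes and to ones with 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. Incubate at pH 7.4 for 2 hours at room temperature and overnight at 4 °C, then add 100-fold cysteine over maleimide.

Run the gel before dialyzing, with a free nanobody lane. Your anchor count is roughly (band mass − 13) / 3, so you want 16 kDa, whereas 22 suggests three. Pick the lane richest in the 16 kDa product with little left at 13.

I expect mild reduction with 4% to do best, although that rests on gels of a single nanobody. Confirm binding using cells with and without the receptor, plus free nanobody as a competitor.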